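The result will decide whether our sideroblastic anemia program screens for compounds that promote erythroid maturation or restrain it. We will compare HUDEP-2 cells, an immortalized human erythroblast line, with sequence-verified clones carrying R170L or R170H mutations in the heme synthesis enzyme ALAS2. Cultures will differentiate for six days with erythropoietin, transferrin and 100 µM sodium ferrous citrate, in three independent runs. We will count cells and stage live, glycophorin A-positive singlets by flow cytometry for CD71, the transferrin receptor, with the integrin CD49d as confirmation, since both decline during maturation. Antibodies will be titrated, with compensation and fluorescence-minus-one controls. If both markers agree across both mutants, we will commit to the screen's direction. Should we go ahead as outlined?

CD71 reports iron status as well as maturation. A few hundred micrograms of transferrin per milliliter binds about 10 µM iron, so 100 µM ferrous citrate exceeds that capacity roughly tenfold. ALAS2 mutants will use less of this iron for heme, and iron regulatory proteins could shift CD71 in either direction, depending on whether the surplus stays in the cytosol or enters mitochondria. A twofold shift could resemble a whole maturation stage. CD49d is not controlled this way, however, so requiring agreement largely covers an error confined to CD71.

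Selective death would move both markers together. Iron-loaded, heme-deficient erythroblasts are vulnerable to oxidative damage. If a culture contains equal numbers of early and late cells and half the late cells die, their share among survivors falls from 50% to 33% without any change in maturation rate. Total cell number falls by only a quarter, which could pass for slower growth. Clonal drift is less worrying, because two independent mutants are less likely to share an accidental phenotype, although they would share this vulnerability.

Both would also share heme deficiency itself. Heme supports globin transcription through BACH1 and translation through HRI, and hemoglobin eventually makes up over 90% of red cell protein. Restricting it disturbs the main work of maturation, while surface proteins can decline on their own schedule. Mutants could therefore look normal or advanced by both markers while remaining poorly hemoglobinized, with immature nuclei. Titration and compensation cannot detect that mismatch, and it could reverse the screen's direction.

The experiment should go ahead, but marker agreement alone should not decide the screen. A misleading result is a substantial possibility, though far from certain. Score blinded cytospins from the same cultures for cell size, nuclear condensation and hemoglobin staining, and record absolute live and dead counts with staging on days two, four and six. Commit only if morphology agrees with the markers and cell loss cannot explain the difference.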